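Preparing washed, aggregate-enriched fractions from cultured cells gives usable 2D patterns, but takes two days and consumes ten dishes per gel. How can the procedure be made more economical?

The biggest saving will probably come from shrinking the gel. A 7 cm strip with a fluorescent stain needs roughly 20 to 50 µg of protein, against several hundred for a large Coomassie gel, so one to three dishes may suffice. You lose some resolution, so keep large gels for crowded patterns and spot picking.

I'd also streamline the preparation:

- Lyse in about 0.5 mL per 10 cm dish, with Benzonase and 2 mM magnesium chloride, since digesting DNA makes pellets easier to wash.
- Try two washes in the same low-binding tube, keeping your established spin conditions. Brief sonication makes each wash more effective.
- Dissolve the pellet directly in urea/thiourea/CHAPS rehydration buffer, about 125 µL per 7 cm strip. A final low-salt rinse usually avoids a lossy precipitation.
- Freeze cell pellets at −80°C and process six to twelve together, aiming to start overnight rehydration that evening.

Split one harvest between the old and shortened procedures and compare yield and pattern. If soluble proteins become more prominent, restore a wash.

For comparisons, DIGE puts two samples and a pooled standard on one gel at about 50 µg each, though the dyes are expensive. If you only follow a few known proteins, a 1D blot of the insoluble fraction usually needs one dish or less.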